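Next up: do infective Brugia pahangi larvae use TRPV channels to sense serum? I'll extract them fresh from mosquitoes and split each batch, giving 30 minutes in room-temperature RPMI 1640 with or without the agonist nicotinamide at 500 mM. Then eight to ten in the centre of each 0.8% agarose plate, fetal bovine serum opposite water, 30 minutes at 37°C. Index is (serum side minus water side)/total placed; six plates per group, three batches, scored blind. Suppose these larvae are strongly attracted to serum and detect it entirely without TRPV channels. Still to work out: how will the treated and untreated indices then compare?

If serum detection needs no TRPV channels, my first thought is that the two indices should match. But that requires the treated larvae to travel normally, so I need to look at the dose.

Nicotinamide at 500 mM is about 61 g per litre. It adds roughly 500 mOsm to a medium of about 290, nearly tripling the total, and it is hundreds to thousands of times the concentrations usually needed to affect nicotinamide-sensitive channels and enzymes. A larva is only about 25 µm wide, so diffusion across it takes seconds or less once the cuticle is crossed. If nicotinamide enters slowly, the larva loses water during the 30-minute soak. If it enters readily, even a tenth of the outside concentration means 50 mM inside, enough to disturb NAD-related metabolism. Either way, I expect impaired movement. Activating TRPV channels in other neurons could also disrupt crawling without touching serum detection.

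Could they recover on the plate? Some might, but recovery uses up the same 30 minutes they have for crawling what is probably a few centimetres. Because the denominator is everyone placed, stragglers count against attraction. As an illustration, eight larvae at serum and one at water out of ten gives 0.7. If only half as many arrive, with exactly the same preference, I get 0.35. So a quite plausible slowing produces a large apparent sensory defect.

I therefore expect the treated index to be clearly lower than the untreated one, possibly near zero, even though TRPV plays no part in sensing serum. I would record how many leave the centre, track speed on cue-free plates, and calculate preference among those reaching either side. I would also add an osmotically matched control and titrate down to a dose that leaves crawling intact before reading any drop as sensory.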